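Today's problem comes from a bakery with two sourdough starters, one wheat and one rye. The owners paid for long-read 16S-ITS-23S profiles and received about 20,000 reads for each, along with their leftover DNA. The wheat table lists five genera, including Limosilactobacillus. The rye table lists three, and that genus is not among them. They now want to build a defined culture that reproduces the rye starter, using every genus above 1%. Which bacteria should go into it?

You probably want to pick from those three. But that recipe assumes everything unlisted is below 1%, and we haven't shown that.

Three divided by 20,000 is 0.015%, which sounds safe. The actual ceiling, though, is three divided by the product of read count and relative recovery. With these long amplicons, recovery can approach zero, and a genus making up a tenth of the starter can vanish from the table. Does finding Limosilactobacillus in the wheat reassure us? It shouldn't, because the rye may hold different strains. We could leave out a major member, and its omission would inflate all the remaining percentages too.

So here is what you do before choosing anything.

First, have a known mixture, preferably of sourdough isolates, put through the entire workflow, and see whether every member comes back. Some laboratories see serious losses and others don't, so you need to check yours. Passing clears only the strains you included.

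Second, classify the rye reads before length filtering and denoising. Look among unassigned variants and neighboring genera. You may find something the software lost, although you will never find something that failed to amplify.

Third, and this matters most, sequence that same DNA with short-read 16S primers, including known positives and extraction blanks. We want a broad survey because we don't know who else might be missing.

Fourth, compare. Any additional genus clearly above the blanks was a long-read false negative, and it joins the candidates if it exceeds 1%. For a genus still undetected, use the short-read assay's validated limit, as a share of 16S copies, and confirm that this falls below your cutoff.

Finally, if nobody will pay for confirmation, call the recipe provisional. Tell the owners that at least three genera were present among 20,000 reads, and that unlisted ones could still be abundant.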